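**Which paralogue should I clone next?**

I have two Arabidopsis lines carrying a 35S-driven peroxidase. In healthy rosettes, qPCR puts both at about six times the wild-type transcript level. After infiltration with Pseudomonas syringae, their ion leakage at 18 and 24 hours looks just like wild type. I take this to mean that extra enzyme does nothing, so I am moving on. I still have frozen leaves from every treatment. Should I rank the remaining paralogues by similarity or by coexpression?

**Best answer:** Before dropping this gene, thaw those leaves. Within about a day of infiltration, 35S output can fall, persist or rise. Labs disagree for unknown reasons, so check your construct. Infection may also induce the native peroxidase enough to erase your transcript advantage.

Measure total transcript and protein at 18 and 24 hours, using infection-stable references. Divide infected transgenic by infected wild type for overexpression, and by time-matched mock transgenic for retention. Move on if the protein excess survived. Otherwise, your negative result has not tested what sustained extra enzyme does.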